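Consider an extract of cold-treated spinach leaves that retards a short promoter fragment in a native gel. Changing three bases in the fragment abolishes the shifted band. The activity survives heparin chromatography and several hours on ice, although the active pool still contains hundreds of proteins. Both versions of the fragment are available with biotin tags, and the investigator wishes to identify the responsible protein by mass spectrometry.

A side-by-side pull-down on the two fragments can bury the factor among nonspecific binders. Subtracting the control list may then delete it, since some factor also sticks to mutant DNA. Crossing the beads preclears both samples and depletes the factor from the control.

Bring the pool to gel-shift salt, add titrated poly(dI-dC), and halve it. Using equally loaded beads, bind each half twice, for about an hour in the cold each time.

| Half | First beads | Fresh beads receiving the supernatant |
|---|---|---|
| Experimental | Mutant | Wild-type |
| Control | Wild-type | Mutant |

Between rounds, verify that only wild-type beads have removed the activity. Substantial loss on mutant beads rules out this design.

Wash the second beads identically, elute with salt steps up to about 1 M KCl, and analyze the active fraction beside its matching control. Rank proteins by spectral counts and distinct peptides, then test the leaders by gel shift, singly and combined. Experience with this design is limited, so confirm that the control eluate is inactive before submitting samples.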